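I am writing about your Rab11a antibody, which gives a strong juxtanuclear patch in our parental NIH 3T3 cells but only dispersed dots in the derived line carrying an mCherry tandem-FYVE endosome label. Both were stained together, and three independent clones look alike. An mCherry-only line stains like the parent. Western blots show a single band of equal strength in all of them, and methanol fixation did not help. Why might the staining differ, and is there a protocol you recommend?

Most likely the antibody is reporting a real change caused by the FYVE label. Tandem FYVE sequesters PI3P, which early endosomes need to supply the juxtanuclear recycling compartment. In 3T3 cells that compartment can disappear, leaving scattered Rab11a dots, even though it carries little probe itself. Your controls argue against clonal variation, mCherry itself or loss of Rab11a, and a redistribution would leave the blot unchanged.

I would check in this order:

1. Stain for transferrin receptor, or load fluorescent transferrin at 25 µg/ml for 45 minutes at 37°C. If its juxtanuclear pool also disperses, the compartment has changed, even if transferrin release is normal. If that pool remains, suspect altered Rab11a recruitment and confirm with a second antibody.
2. Compare the pattern with mCherry brightness and stain for EEA1. Stronger dispersal in brighter cells, swollen endosomes or reduced endosomal EEA1 would support interference by the probe, though dim cells can be affected too.
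3. Stain for GM130 and tubulin. Disruption here would suggest a broader, less likely problem with microtubule organisation.
4. Transiently express the probe in parental cells alongside the double C215S mutant, which cannot bind PI3P. Dispersal with only the functional probe at matched brightness is the strongest test. Depleting PI3P in parental cells with 3 µM VPS34-IN1 for an hour should mimic it.

Changing the protocol is unlikely to restore the patch, but these are good standard conditions:

1. Fix cells at matched density in warm 4% formaldehyde for 15 minutes.
2. Permeabilise and block for 30 minutes in PBS with 0.1% saponin and 1% BSA.
3. Apply the primary at your current dilution overnight at 4°C, then a green or far-red secondary for an hour, keeping saponin in the incubations and washes.
4. Collect z-stacks with identical settings, since one plane can miss a patch beneath the nucleus.

If the probe is responsible, staining EEA1 in the fixed parental line avoids the reporter altogether. For live work, brief induction or very weak expression may help, but neither is guaranteed, so check that Rab11a looks parental before studying recycling.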